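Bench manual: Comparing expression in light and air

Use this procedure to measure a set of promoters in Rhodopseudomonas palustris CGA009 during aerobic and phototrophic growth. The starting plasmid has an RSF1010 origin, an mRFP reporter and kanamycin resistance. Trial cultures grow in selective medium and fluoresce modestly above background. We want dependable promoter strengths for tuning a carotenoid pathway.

The usual first move is to accept growth and fluorescence as proof that the vector works. Under kanamycin, however, this backbone can average below one copy per chromosome and lose most of its signal.

1. Rebuild with gentamicin resistance and select at 300 µg/mL. Kanamycin's success with pBBR1 mRFP does not transfer to RSF1010.
2. Record how soon each drug halts wild type, then watch antibiotic-free plates for ten days. Slow arrest or survivors suggest weak selection.
3. Place a terminator between marker and reporter, since read-through mimics promoter activity.
4. Test the finished construct before making the set. Run qPCR on mid-exponential total DNA, with standard curves at 90–110% efficiency. A marker-to-dxs ratio below one means poor maintenance, calling for another marker before more drug.
5. Count dark cells in independent aerobic transformants by flow cytometry, because averages conceal them.
6. Repeat the killing and copy number checks phototrophically, where gentamicin's maintenance advantage is only inferred. Measure expression there by RT-qPCR, since mRFP requires oxygen.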